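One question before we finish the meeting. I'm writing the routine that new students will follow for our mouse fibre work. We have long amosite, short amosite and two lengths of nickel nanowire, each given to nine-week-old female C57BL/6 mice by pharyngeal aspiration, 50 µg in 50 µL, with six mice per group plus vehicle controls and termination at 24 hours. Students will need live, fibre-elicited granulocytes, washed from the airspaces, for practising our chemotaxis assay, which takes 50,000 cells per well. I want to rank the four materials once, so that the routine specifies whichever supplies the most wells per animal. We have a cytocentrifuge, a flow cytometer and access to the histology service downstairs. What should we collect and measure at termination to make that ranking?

The quantity I need is the number of live granulocytes that can be washed out of one mouse, divided by 50,000. That points to bronchoalveolar lavage, unless the materials make its count misleading.

Long fibres can lodge in small airways and hold inflammatory cells in the tissue, so lavage could understate the inflammation they cause. That would matter if I were ranking toxicity. Here, cells that stay in the lung cannot fill a well, so histology would add nothing to the decision. Equal masses also contain different numbers of fibres, but 50 µg is the dose the routine will use, making it the right comparison. The vehicle and the aspiration can recruit some cells themselves, which the controls will reveal, and 24 hours suits an acute neutrophil response.

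What else might the materials do to the sample? Nickel can injure cells, and amosite can damage membranes, so I need a live count. Both can produce stray scatter events, and fibre-laden macrophages can be awkward to gate, but a nuclear stain with granulocyte markers should separate these from the cells I want. Nickel wires are magnetic, which would complicate bead purification, but none is needed for counting. Any blood in the wash will mostly add red cells, which lack nuclei. Percentages alone would mislead, since a granulocyte-rich wash can still contain few cells.

Finally, recruited cells may respond less well to a chemoattractant, and nickel might add to that. This is only a possibility, and it is cheap to check.

I'll collect lavage with a fixed volume and number of washes, then measure absolute live neutrophils plus eosinophils by flow cytometry, using counting beads, a viability dye, a nuclear stain, Ly6G, Siglec-F and CD11c. I'll rank the materials by mean wells per mouse, and I'm confident that is the right measure. Before writing the winner into the routine, I'd run its leftover cells once in the chemotaxis assay.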